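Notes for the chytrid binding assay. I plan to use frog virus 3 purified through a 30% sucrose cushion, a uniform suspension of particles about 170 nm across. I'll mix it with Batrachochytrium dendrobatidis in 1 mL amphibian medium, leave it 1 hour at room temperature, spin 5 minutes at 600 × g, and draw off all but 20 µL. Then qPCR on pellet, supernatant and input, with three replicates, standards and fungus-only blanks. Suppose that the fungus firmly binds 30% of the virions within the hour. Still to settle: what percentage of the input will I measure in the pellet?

Your pelleting assay borrows from work with animal cells, and it relies on the cells sedimenting while free virus stays suspended. Frog virus 3 is large, so that is worth checking. For a 170 nm particle, a rough Stokes estimate gives 0.5 to 0.7 mm of travel during your spin, in a column about 20 mm deep. Only a few percent of the free virus could reach the bottom. Large clumps would sediment faster, but your suspension is uniform.

The fungus also has to pellet. Zoospores are smaller than typical animal cells and can swim, but at 3 to 5 µm they should travel roughly several centimetres in that spin, and sporangia go faster. Draw off the supernatant promptly so that swimmers have little time to leave.

Finally, the 20 µL left behind holds 2% of the liquid, and thus 2% of the unbound 70%, adding 1.4% of the input.

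You should measure about 31 to 34% of the input in the pellet: 30% bound, 1.4% in residual liquid and up to roughly two points from settling. That excess is within ordinary qPCR scatter, so expect a result close to the true 30%, with about two-thirds in the supernatant.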